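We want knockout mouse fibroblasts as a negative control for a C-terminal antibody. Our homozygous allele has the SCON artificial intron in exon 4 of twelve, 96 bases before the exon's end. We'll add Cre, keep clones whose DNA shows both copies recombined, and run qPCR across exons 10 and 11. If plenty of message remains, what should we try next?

Incomplete recombination is the usual suspect, but your genotyping excludes it. Look instead at the splice donor you have put inside an exon, with more exons beyond it. A donor needn't use its intended acceptor, and if it reaches a later one, everything between them is discarded.

SCON's donor survives Cre and could join exon 5, removing the cassette's stops along with those 96 bases. That preserves the frame. Your qPCR would count this message, and a protein just 32 residues shorter could make a good antibody look nonspecific. At an affected locus, skipping can involve some transcripts before Cre and essentially all afterwards, but results differ between labs and its frequency is unknown, so test your cells.

Run RT-PCR from exon 3 to exons 5 and 6 in wild-type, unrecombined and recombined cells, and sequence every band. After Cre, the intended product is 55 bases longer than wild type, and the skipped one is 96 shorter. Add qPCR from the last part of exon 4 into exon 5, where a lower percentage of wild type than in your distant assay supports skipping. If you find it, move the insertion so that the remaining exon length isn't divisible by three and skipping creates an early stop.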